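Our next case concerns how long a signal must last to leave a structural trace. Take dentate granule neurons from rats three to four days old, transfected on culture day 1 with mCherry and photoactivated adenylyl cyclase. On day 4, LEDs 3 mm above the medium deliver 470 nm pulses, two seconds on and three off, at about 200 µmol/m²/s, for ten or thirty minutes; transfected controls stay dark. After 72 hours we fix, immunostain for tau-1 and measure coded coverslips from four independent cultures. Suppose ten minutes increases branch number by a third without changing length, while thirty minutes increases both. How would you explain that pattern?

Your illuminated neurons receive both cAMP and blue light, so it is worth asking what the light does besides activating the cyclase. Riboflavin in culture medium absorbs at 470 nm and can generate reactive oxygen species. Your flux is roughly 5 mW/cm² during a pulse, giving about 1.2 J/cm² over ten minutes and 3.7 J/cm² over thirty. These are modest single doses. Some photochemistry is possible, but appreciable damage would tend to shorten axons, especially at thirty minutes, which is the opposite of your result.

LEDs only 3 mm away could also warm the medium. However, the average light output is only about 2 mW/cm², and most passes straight through. Even allowing for heat from the LEDs themselves, slight warming for half an hour is unlikely to add a third more branches three days later. Illuminated mCherry-only cells would check both possibilities. Transfection, mCherry, the coverslip coating and staining are shared with your dark controls and offer no obvious route to this pattern.

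I would therefore explain it as branching and elongation having different requirements for cAMP exposure. A brief rise is enough to initiate branches, plausibly through phosphorylation of actin and microtubule regulators, and those branches persist once stabilised. Extra elongation needs a longer signal, perhaps to engage transcription or a sustained increase in membrane and cytoskeletal supply. The cyclase switches off quickly and phosphodiesterases clear the cAMP, so the lasting trace lies downstream. If your length measure is total axon length, the ten-minute result also implies that the new branches are short or that growth was redistributed.

PKA and Epac are reasonable candidates for separating the responses, although morphology alone cannot assign their roles. Thirty minutes also delivers three times the light, so spreading the ten-minute dose over thirty minutes would help you distinguish duration itself from cumulative cAMP exposure.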